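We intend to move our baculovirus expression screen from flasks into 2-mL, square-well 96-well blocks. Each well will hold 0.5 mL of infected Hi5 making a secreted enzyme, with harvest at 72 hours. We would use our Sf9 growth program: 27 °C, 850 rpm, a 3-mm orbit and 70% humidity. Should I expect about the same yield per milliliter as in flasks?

The forecast depends on a setting carried over from smaller cells to larger ones. Anything held in suspension is continually falling, and its rate of fall goes as diameter squared. Motion that keeps one population aloft can therefore leave another on the floor of the vessel.

Your program suits healthy Sf9, whereas Hi5 are larger even before infection. If they settle, I would expect lower, more scattered yields than in flasks, and usable constructs might be rejected. This is only a suspicion for your blocks, because corners change the flow.

The firmer guidance is for 2-mL round wells with U-bottoms. There, on a 3-mm orbit, both Hi5 and infected Sf9 need about 1,200 rpm, and 850 is too slow. For square wells, test your current speed alongside 1,000, 1,200 and 1,400 rpm, using infected Hi5 at 0.5 mL. Include swollen Sf9 at their working volume if you will amplify virus in these blocks. Inspect for sediment the moment shaking stops, and choose a setting with clear bottoms, good viability and dry seals. Then compare its yield with a flask control.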